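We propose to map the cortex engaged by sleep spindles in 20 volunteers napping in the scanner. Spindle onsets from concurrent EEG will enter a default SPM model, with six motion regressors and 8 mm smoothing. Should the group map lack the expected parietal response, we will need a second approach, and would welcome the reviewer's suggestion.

Your default model has an entry requirement: a voxel must be bright enough to be analysed. Whenever a convenient property stands in for usability, some usable material fails, and nobody learns that it would have worked. Root DNA extracts, for example, can have dreadful absorbance purity ratios and still amplify well, since what absorbs ultraviolet light need not inhibit the reaction.

Here, cortex could fail on brightness while still following every spindle. Failure in one sleeper removes it for the whole group, and you would wrongly leave it out of the spindle network. A gentler statistical threshold cannot bring it back.

Your fallback should first establish whether the region was tested, since EEG hardware, probably its cabling, can dim an area until SPM treats it as outside the brain. Calculate the fraction of your parietal region inside each individual mask and the group mask. Compare any holes with the mean images and cable route. Where signal survives, multiply each sleeper's normalised, smoothed volumes voxelwise by the grand mean image divided by their own smoothed mean, avoiding near-zero divisors, and refit. If holes persist, lower the intensity threshold, supply an explicit brain mask and verify coverage again.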